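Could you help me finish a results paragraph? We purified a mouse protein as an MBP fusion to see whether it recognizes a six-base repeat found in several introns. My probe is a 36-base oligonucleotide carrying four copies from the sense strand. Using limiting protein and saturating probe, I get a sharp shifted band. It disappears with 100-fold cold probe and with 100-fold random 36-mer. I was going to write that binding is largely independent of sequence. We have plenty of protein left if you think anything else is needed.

Writing that now could label a strongly selective protein as indiscriminate. Your remaining signal should be near 1/(1 + x/r), where x is competitor excess and r is its dissociation constant (Kd) relative to the probe's. Equal affinity predicts 1%, and tenfold weaker affinity predicts 9%. Both can look like empty lanes. You also have no information on the antisense strand, which the protein might greatly prefer. Here is what I would do.

First, order biotinylated sense and antisense 36-mers, prepare the duplex, and include composition-matched scrambled 36-mers for all three. This matters most, because no assay can find a target you leave out.

Second, make versions with one through six repeats, padded to 36 bases where necessary, to locate the binding plateau. Don't treat failure with a single copy as a negative.

Third, measure binding by surface plasmon resonance, with roughly 60 response units of DNA on every surface. Begin with buffer, then double the protein stepwise from 50 to 800 nM. Allow three minutes for binding and ten for release, and revise the concentrations until they straddle each Kd.

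Fourth, fit the equilibrium response to R = Rmax × P/(Kd + P), with P the protein concentration and Rmax the maximal response. If simple kinetics fit, koff/kon also gives Kd. Quote ratios of apparent Kd values, as your DNAs have multiple sites, and state a lower limit on Kd for anything too weak to fit.

Fifth, make sure MBP alone doesn't bind and that a binding-site mutant, if you have one, binds less. Buffer and immobilization may affect the comparison, so if the assays disagree, return to the gel with the best DNA, subsaturating protein and a competitor dilution series.

Your current paragraph can say that the protein binds DNA, that excess unrelated DNA competes, and that sequence preference is unresolved. Comparable affinities would support your original wording for the sequences tested. Binding to those introns in cells would need separate evidence.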